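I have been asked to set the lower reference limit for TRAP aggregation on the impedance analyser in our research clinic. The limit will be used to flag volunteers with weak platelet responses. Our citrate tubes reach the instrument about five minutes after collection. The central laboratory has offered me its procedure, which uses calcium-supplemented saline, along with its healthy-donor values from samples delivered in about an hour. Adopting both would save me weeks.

First I must match the diluent to our five-minute delay, which points to plain 154 mM NaCl. Saline with 3 mM CaCl₂ suits the central laboratory's hour-old blood. In ours, I would expect it to read around three tenths below its rested value, so their limit could flag perfectly normal people. Without calcium, the TRAP response has already reached its full size and will probably be higher.

I still cannot pair their limit with my saline results, because it belongs to their conditions. I need healthy reference donors measured with our tube, plain saline, TRAP-6 and our interval, with every delay written down.

Before recruiting, I should confirm the choice, since the evidence is slim and the mechanism unknown. I will test several donors with both diluents at five and 30 minutes and put a confidence interval on each mean paired difference. I cannot assume the ranking holds at 15 minutes, as the crossover is unknown.

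If they insist on the existing limit, we must adopt its whole procedure, including the wait.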